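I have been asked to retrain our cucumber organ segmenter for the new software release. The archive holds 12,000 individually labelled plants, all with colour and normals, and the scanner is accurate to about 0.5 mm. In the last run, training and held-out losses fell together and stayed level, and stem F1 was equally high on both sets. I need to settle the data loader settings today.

Do I need more jitter than the scanner's own noise? With a few dozen plants and an overfitted network, I would search up to 12% of plant height or beyond, since wrecking the shapes probably forces a network off memorised positions and onto colour and normals. But I have 12,000 plants, and the model already does just as well on unseen ones. There is no sign of memorisation to break. I will use ordinary Gaussian jitter with a standard deviation of 0.5 mm on the training coordinates and run the usual validation.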